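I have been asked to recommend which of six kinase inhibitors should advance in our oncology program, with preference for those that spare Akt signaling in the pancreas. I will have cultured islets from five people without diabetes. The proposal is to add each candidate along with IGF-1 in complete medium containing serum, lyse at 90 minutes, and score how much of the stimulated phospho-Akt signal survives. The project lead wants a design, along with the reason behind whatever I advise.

My ranking depends on having a rise to inhibit. In islets like these, IGF-1 alone can leave Thr308 and Ser473 near baseline, whereas IGF-1 with the insulin sensitizer MSDC-0160 raises both. Without a rise, I could pass an inhibitor as harmless or blame it for a response that was never there. Results differ between labs, so I must check our islets first.

1. I will recover them overnight at 37°C in CMRL-1066 with 10% serum and 5.6 mM glucose.
2. Each condition gets 150 islets in 1 mL of serum-containing medium with 5 mM glucose and no lithium.
3. I will compare vehicle, IGF-1, MSDC-0160 and both for 90 minutes, piloting doses for a rise at both Akt sites.
4. I will sonicate in lysis buffer with phosphatase and protease inhibitors, divide phospho-Akt by total Akt, and compare within each of the five donors.
5. I will confirm that LY294002 pretreatment abolishes the rise, showing PI3K dependence.
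6. I will also try a brief IGF-1 pulse after serum starvation, with its own vehicle.

As for the reason, I have to tell the lead that the cause is unknown. Chronic mTOR/S6K1 feedback might block signaling to Akt, since MSDC-0160 lowers phospho-S6 and rapamycin is reported to restore Akt signaling too. Alternatively, serum and the islets' own insulin might mask a response, or an early peak might have faded. MSDC-0160 also activates AMPK and binds a mitochondrial target, so a rescue wouldn't prove feedback, and LY294002 doesn't test it.

I can choose without settling that. If IGF-1 alone works reproducibly, I will rank the candidates against it. If neither it nor the combination works, I will hold the ranking and check the ligand and blot in responsive cells. If only the combination works, I will rank against that and state that the sensitizer was present.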